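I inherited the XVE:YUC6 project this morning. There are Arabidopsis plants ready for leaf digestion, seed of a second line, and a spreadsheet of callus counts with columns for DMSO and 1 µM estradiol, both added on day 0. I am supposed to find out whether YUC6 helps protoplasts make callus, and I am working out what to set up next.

My instinct is to divide one column by the other, but that assumes DMSO means off. If the construct leaks enough YUC6 to help, I would cancel the very effect I want. I need wild type beside the line under every treatment, especially zero estradiol.

Day 0 might also be too early. I'll check when divisions start and add an induction just beforehand, probably day 4.

So each genotype gets an untreated well, plus vehicle, 0.1, 1 and 5 µM at either time, with DMSO at 0.1%. Density and medium hormones stay equal. I'll score calli per plated cell at day 14 across three isolations, block by isolation, and correct the nine genotype comparisons for multiplicity. There isn't much evidence behind these settings, so my optimum may lie elsewhere.

What if the line wins without estradiol? That could be leakage, insertion site or healthier cells. I'd want RT-qPCR and the second line before believing it. I can trust the spreadsheet's ratio only if uninduced expression and callus both match wild type.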